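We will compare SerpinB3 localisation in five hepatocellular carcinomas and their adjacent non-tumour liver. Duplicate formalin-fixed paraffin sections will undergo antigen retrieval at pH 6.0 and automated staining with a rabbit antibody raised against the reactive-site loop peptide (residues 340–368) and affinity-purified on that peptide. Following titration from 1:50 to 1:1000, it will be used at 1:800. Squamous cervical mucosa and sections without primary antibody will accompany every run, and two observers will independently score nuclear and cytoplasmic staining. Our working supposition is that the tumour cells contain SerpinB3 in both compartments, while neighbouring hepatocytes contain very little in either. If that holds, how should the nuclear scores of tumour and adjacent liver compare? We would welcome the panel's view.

Let's follow the epitope from the living cell to the score. The reactive-site loop is exposed on native SerpinB3, but a target protease can cleave it, and complex formation can bury part of it. We might therefore miss some of the protein. To erase the nuclear difference, however, nearly all the tumour's nuclear pool would have to be altered or masked, and nothing here suggests that. A polyclonal antibody against 29 residues also has several potential binding sites.

Next come fixation, embedding and retrieval. Formalin crosslinks the protein largely where it sits, so wholesale movement between compartments is unlikely. Heating at pH 6.0 reopens linear epitopes, which suits an anti-peptide antibody. We will lose some signal, but tumour and adjacent liver are processed alike, and the cervical mucosa will reveal a failed run.

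Then the antibody binds. Could it stick to unrelated nuclear material? The no-primary sections cannot exclude that. To flatten the comparison, though, the background would have to rival the true tumour signal in hepatocyte nuclei. Affinity purification and a titrated 1:800 dilution make that unlikely, and general nuclear stickiness should show up in stromal cells and lymphocytes too. Recognition of the close relative SerpinB4 is more plausible, but it would limit how exclusively we name the protein, and would reverse the ranking only if adjacent hepatocytes were unexpectedly rich in it.

Finally, the observers score nuclei separately, so whatever cytoplasmic protein the antibody sees or misses has little bearing on this number. If the supposition holds, we expect clearly higher nuclear scores in the carcinomas, with adjacent hepatocytes negative or weak. The size of the difference may vary among the five pairs, and tumour staining may be patchy, but the planned method should show it.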